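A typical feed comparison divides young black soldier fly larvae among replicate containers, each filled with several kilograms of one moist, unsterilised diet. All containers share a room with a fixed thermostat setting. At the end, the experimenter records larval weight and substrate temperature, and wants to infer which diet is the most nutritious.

Record every container's core temperature at least daily from setup, and compare the curves before crediting nutrition. The reason follows from how weight accumulates:

ln(final weight / initial weight) = sum of daily logarithmic growth increments.

Each increment depends on food and that day's temperature. Temperature in turn depends on diet, because microbes and larvae release heat on different schedules in different feeds. Curves can therefore separate by over 20 °C and later meet. A harvest reading informs only the last increment, whereas weight reflects them all. Where curves differ, weight measures the feed together with the conditions it produced.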